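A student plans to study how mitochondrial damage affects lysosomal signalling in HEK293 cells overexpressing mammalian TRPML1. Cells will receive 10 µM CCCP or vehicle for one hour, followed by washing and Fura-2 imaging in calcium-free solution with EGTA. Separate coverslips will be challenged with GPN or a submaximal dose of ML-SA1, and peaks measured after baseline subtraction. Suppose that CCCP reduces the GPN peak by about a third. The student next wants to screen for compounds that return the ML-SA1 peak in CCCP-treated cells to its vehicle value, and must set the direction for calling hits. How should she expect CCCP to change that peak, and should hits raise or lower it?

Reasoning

The obvious inference is that a smaller GPN peak means less lysosomal calcium, so ML-SA1 should also release less. However, GPN is an imperfect gauge of that store. Its action depends on lysosomal enzymes and pH, and its signal can include calcium from the endoplasmic reticulum. CCCP is a protonophore that disturbs lysosomes as well as mitochondria, so the reduction need not mean that a third of the calcium has gone.

Even if it has, a submaximal agonist does not report store size alone. Its peak depends on how many channels open and how quickly released calcium is removed. Mitochondrial damage by CCCP generates reactive oxygen species, and oxidants activate mammalian TRPML1. Greater channel activity during the hour could partly drain the store, explaining the GPN result, while leaving the channels more responsive to ML-SA1. A submaximal dose leaves room for that gain, and retaining two thirds of the store requires only about a one and a half fold increase in opening to break even.

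After release, some calcium would normally enter neighbouring mitochondria. Any depolarisation persisting after washing weakens this uptake and leaves more for Fura-2 to detect, again favouring a larger peak. Against this, loss of lysosomal acidity could weaken the agonist response, and a raised baseline could shrink the subtracted peak, although washing should ease both. Entry through overexpressed channels at the cell surface is excluded by the calcium-free solution.

On balance, CCCP is more likely to increase the ML-SA1 peak despite the smaller GPN response, so hits should lower it towards the vehicle value. Confidence is moderate because opposing effects are involved, and a direct comparison of CCCP and vehicle at the screening dose should confirm the sign before thresholds are fixed. Hits should also be tested without CCCP, since ordinary channel blockers would otherwise score as rescue.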